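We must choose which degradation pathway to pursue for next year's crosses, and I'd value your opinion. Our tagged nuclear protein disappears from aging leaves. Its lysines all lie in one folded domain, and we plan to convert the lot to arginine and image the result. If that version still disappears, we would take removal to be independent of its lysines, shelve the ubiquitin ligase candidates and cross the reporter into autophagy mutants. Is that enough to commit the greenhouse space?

No, because that result cannot establish that normal removal is lysine-independent. Histone H1.1-RFP in Arabidopsis female spore mother cells is depleted with a large folded-domain block, yet persists with just one of those substitutions. All-lysine mutants of other proteins are untested, so assume yours could mislead similarly.

Rank your lysines by ubiquitination evidence and mutate the best singly or in sets of about six. Score several independent lines blind once wild type has faded. Keep the ligase candidates, and grow these small mutants before allocating space to crosses.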